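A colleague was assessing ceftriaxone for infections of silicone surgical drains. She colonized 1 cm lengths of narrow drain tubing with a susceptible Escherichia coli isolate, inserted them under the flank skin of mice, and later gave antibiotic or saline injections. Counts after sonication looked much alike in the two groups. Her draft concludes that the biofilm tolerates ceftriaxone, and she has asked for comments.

The conclusion is premature, because the antibiotic may never have reached many of the bacteria she counted. A drain segment buried under skin carries no flow, and its bore fills with host tissue and inflammatory cells. Organisms behind those plugs can be protected during dosing and then released by the sonicator, making treated animals resemble controls even when the drug is active.

I would repeat the work with the tubing halved lengthwise before inoculation. Each half should go into its tunnel hollow side down, directly on the tissue, and she should confirm that it has stayed that way before closing. Saline animals need identical implants.

She should also retain some unsplit tubing under both treatments, since there is little evidence on how much opening helps, and it may differ for this drug and material. For each shape, she can average log10 CFU per animal and subtract the treated mean from the saline mean. A reduction confined to the halves would point to poor access. Failure with both shapes would make tolerance more plausible, without proving it.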